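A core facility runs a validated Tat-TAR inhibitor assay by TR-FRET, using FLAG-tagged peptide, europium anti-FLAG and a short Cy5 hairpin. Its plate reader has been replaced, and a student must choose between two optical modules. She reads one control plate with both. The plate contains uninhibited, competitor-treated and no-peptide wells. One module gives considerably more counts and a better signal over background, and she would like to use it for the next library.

**Question 1. Is there reason to suspect that the brighter option will hide inhibitors?**

No. That concern arises when extra brightness comes from different reagents. Biotin-streptavidin detection on either Tat or TAR can produce signal that resists competition, and longer RNA can keep signaling without its binding bulge. Such choices must be judged with mutants and competitors. Here, both readings came from the same wells, so the tag, RNA and complexes were identical. The difference is optical, and she can choose the more sensitive module in the usual way, without ordering new mutants.

**Question 2. How should she finish setting up the reader?**

She should first confirm that neither channel saturates the detector. For every well, she then calculates R = emission at 665 nm / emission at 615 nm. The means and standard deviations of R in the uninhibited and competitor-treated groups give Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Collecting more light generally reduces counting noise, although it cannot correct uneven pipetting. If Z′ exceeds 0.5, she saves the settings and uses them throughout the campaign.

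**Question 3. How does the screen then proceed?**

She keeps the established concentrations, typically near 50 nM of each partner and 2.5 nM antibody. Peptide, RNA and compounds incubate for 30 minutes before antibody is added, and the plate is read after another 30 minutes. Every plate carries the usual controls.

Hits go to a gel shift and then to cellular assays of Tat-dependent transcription, Tat-independent transcription and viability. Only a small fraction are likely to survive. Any compound that is far more potent in cells than in the binding assay may be acting elsewhere, for example on a transcriptional kinase.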